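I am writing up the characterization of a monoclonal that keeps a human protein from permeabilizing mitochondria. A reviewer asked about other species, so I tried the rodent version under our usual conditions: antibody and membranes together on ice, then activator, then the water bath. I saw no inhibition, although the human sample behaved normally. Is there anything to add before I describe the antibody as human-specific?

Yes, add one experiment. Split each species' membranes and pre-incubate with antibody for 30 minutes, half on ice and half at assay temperature. Add activator only afterward. Also warm samples that get no activator, with and without antibody, since heat alone can trigger some targets.

An ortholog that binds sluggishly can leave the ice largely unoccupied and permeabilize the membrane before the antibody catches up. How often this happens is unknown, so look for increased binding by native gel shift. If warming restores the block, write that the antibody inhibits the ortholog after pre-incubation at that temperature.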